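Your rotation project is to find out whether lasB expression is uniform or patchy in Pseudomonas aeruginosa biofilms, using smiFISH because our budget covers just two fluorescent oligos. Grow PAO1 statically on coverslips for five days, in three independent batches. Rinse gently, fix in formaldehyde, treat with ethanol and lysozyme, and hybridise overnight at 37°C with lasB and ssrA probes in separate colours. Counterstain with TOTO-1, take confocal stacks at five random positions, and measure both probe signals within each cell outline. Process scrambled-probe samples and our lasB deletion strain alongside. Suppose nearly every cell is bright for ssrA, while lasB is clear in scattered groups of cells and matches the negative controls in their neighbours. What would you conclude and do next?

My first inclination is to say that some cells switch lasB on while equally active neighbours leave it off. Several artefacts look unlikely. Bright ssrA shows that probes entered the negative cells, which argues against patchy lysozyme digestion or an impermeable matrix. The scrambled probes and deletion strain make autofluorescence and nonspecific binding poor explanations for the positive groups. Signal loss with depth would not separate neighbours in the same plane, and although TOTO-1 also stains extracellular DNA, outlines filled with ssrA are very probably cells.

But do I know that those neighbours are equally active? In a growing culture, a bright reference RNA is a fair sign of a cell that is making messages, because almost every cell is. A five-day static biofilm probably contains many starved, dormant or recently dead cells. The ssrA product is tmRNA, which is abundant, structured and much longer-lived than a typical message. It could stay bright well after transcription had slowed and lasB mRNA had decayed. Pockets of active cells among inactive ones would then give exactly this picture, without any regulation specific to lasB. I cannot tell from these images which explanation is right.

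I therefore need a reference that disappears when transcription stops. Fortunately, smiFISH puts the dye on a shared secondary oligo, so changing targets only requires unlabelled primary probes with the same flap sequence.

For now, I would conclude that detectable lasB mRNA is patchy at day five, with the cause unresolved. Next I would repeat the staining with ssrA replaced by a short-lived housekeeping message such as rpoD, using the existing fluorescent oligo and comparing groups of cells because individual counts will be low. If lasB-negative groups contain as much rpoD as adjacent positive groups, I would infer specific regulation of lasB. If both messages fall together, the patches more likely mark where cells remain transcriptionally active.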